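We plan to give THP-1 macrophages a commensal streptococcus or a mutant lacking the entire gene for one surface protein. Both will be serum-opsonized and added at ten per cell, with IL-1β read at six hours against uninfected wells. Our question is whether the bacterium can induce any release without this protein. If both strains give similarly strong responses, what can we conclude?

A tie can mislead when two influences combine in one number. In yeast, slow growth can hide a delay before division if you score only the volume gained. Likewise, macrophages may ingest more of an opsonized mutant, and the added load may make up for weaker induction by each bacterium.

That could well happen in your wells, but it matters when you ask how much the protein contributes. You are asking whether release is possible without it. However many mutant bacteria enter, none carries the protein, so it cannot be responsible for what they induce.

Go ahead with equal inocula as planned. If the mutant's response clearly exceeds that of uninfected wells, report that the protein is not essential for IL-1β release under these conditions.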